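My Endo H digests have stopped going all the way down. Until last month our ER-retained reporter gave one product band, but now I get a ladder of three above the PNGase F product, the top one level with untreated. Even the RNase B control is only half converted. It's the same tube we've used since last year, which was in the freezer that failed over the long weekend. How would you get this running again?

I'd replace the Endo H, which has most likely lost activity in the freezer failure. RNase B should convert completely, so its half conversion points to the digest rather than a change in your reporter's trafficking. The ladder fits partial digestion, with molecules retaining different numbers of glycans.

Use the fresh buffers supplied with the new tube. Denature 10 to 20 µg of protein in 10 µl of 0.5% SDS and 40 mM DTT at 95 to 100 °C for 10 minutes, or your usual gentler temperature if the reporter aggregates. Cool, bring to 20 µl with reaction buffer (typically 50 mM final, pH 5.5 to 6), water and 1 to 2 µl of enzyme, and incubate for an hour at 37 °C.

On that first run, digest RNase B with old and new enzyme side by side in fresh buffers. Complete conversion takes it from about 17 kDa to about 14 to 15 kDa. If only the new enzyme works, discard the old tube. If both work, the old buffers were at fault, probably through oxidised DTT or the wrong pH. If neither does, check the final reaction pH and the block temperature. Once the control is clean, repeat the reporter alongside untreated and PNGase F lanes. You should get one band again, level with or just above the PNGase F product, since Endo H leaves one GlcNAc per site.

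While you wait for delivery, borrow an aliquot from another freezer, or try three to five times more old enzyme overnight, scaling up the reaction to keep the enzyme at about a tenth of the volume. Only trust that run if RNase B converts fully, because incomplete digestion can look like Endo H resistance. It's also worth testing the other enzymes from that freezer before anyone uses them on precious samples.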